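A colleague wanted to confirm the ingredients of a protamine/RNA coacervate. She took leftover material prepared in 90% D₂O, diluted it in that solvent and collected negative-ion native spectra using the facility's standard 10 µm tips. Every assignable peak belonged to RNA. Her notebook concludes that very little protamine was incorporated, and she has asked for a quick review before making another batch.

RNA-only spectra can come from peptide-rich samples, because D₂O can nearly extinguish peptide and protein anions, apparently through heavy sodium attachment. RNA, neutral polysaccharides and extremely acidic proteins remain largely visible. Before accepting her conclusion, she should run an H₂O preparation at matching concentration and tip size, recording both polarities for each solvent. If protamine returns, with much the greater gain in negative mode, the solvent was hiding it. Tips near 1 µm, ammonium acetate or in-source activation can partly restore the signal in D₂O, although activation may dissociate complexes.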